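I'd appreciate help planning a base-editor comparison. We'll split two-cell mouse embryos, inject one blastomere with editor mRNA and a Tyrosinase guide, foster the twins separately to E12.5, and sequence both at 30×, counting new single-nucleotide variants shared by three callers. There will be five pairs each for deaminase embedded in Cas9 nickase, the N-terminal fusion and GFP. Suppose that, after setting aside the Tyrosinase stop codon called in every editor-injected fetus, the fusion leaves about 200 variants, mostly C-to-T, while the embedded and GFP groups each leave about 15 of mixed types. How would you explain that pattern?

Each uninjected twin supplies the inherited genome, so subtraction leaves variants arising after the split, plus residual calling errors. The GFP group puts that background at about 15. The fusion adds roughly 185, mostly of the type expected from cytosine deamination.

One concern is that mosaicism hides edits at 30×. Deamination of one strand in the injected blastomere would typically give an allele fraction near 25%, or seven to eight reads. One division later it gives about four reads, and after another about two, which three callers will seldom agree on. Since editor can persist over several cleavages, the counts mainly capture early events and underestimate the total. That limit applies to both editors, however. To create this contrast artificially, the embedded editor would have to act roughly one or two cell cycles later, which is unlikely for similarly sized proteins translated from mRNA injected at the same stage.

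Another concern is that the embedded editor is simply inactive or scarce. The Tyrosinase stop in every fetus rules out inactivity and shows that it acted early enough to be detected. On-target editing can saturate, so this does not prove equal potency. Still, a twofold reduction in active editor would leave roughly 90 excess variants. Reaching background would take something like a twentyfold reduction, which is hard to reconcile with consistent early editing. The Tyrosinase allele fractions in the same data offer a useful check.

The likeliest explanation is therefore a real gain in specificity. The N-terminal deaminase is flexibly tethered and can attack single-stranded DNA exposed during replication or transcription, independently of the guide. Embedding it restricts that access while keeping it near the strand displaced by Cas9. The fusion's extra variants should be scattered, largely different between fetuses and unrelated to the guide sequence. The embedded editor retains target editing with no detectable excess of DNA substitutions at this depth, its 15 mixed variants reflecting spontaneous mutation and calling noise.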